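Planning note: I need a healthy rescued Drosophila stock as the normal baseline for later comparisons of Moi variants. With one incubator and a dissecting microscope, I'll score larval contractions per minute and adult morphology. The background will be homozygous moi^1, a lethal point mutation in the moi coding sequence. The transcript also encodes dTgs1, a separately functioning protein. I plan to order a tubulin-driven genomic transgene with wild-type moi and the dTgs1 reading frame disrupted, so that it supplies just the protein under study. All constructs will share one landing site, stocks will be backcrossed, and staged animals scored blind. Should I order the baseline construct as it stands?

I need this stock to be healthy, because every variant will be judged against it. The construct will deliver that if tubulin-driven Moi works, the chromosome carries nothing else harmful, and moi^1 leaves dTgs1 function intact. A ubiquitous promoter is a reasonable choice for rescue, and the common landing site equalizes position effects. Backcrossing should remove all but tightly linked passengers, while staging and blinding cover the scoring.

That leaves dTgs1. I know that the mutation lies in the moi coding sequence and that the proteins function separately, but that doesn't mean they are produced independently. They share an RNA. If the lesion creates a premature stop, it could trigger decay of the whole transcript. Even a missense change could disturb splicing or translation of the other frame, or alter both proteins if it falls where the frames overlap. I don't know that moi^1 does any of these things, but nothing in my plan excludes them.

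If it does, my construct restores Moi to an animal still short of dTgs1. Outright failure to rescue would at least be obvious. Partial deficiency worries me more: Tgs1 hypermethylates snRNA caps, so reduced activity could plausibly affect larval movement and adult development, exactly what I'm scoring. I could get a viable but impaired stock and call it normal, with little chance of diagnosing the cause under a dissecting microscope.

What do I gain by disrupting dTgs1? It would help prove that Moi alone rescues the allele, but that isn't my question. Differences among variants are attributable to Moi as long as dTgs1 is supplied equally. Keeping it risks some overexpression, but that would be shared across lines and seems a smaller gamble than leaving a possible deficiency uncorrected.

I won't order it as it stands. I'll order the version with both reading frames intact and build the variants on that backbone, choosing changes that spare the dTgs1 frame and splice sites. Before adopting the rescued stock as my baseline, I'll score it once alongside the wild-type backcross strain.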